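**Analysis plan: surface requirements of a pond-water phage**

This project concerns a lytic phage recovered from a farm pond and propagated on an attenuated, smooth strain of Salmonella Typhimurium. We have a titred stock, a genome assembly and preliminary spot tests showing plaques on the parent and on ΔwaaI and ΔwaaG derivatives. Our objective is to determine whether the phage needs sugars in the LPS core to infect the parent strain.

**Primary comparison.** The conclusion will rest on the parent, ΔwaaB and complemented ΔwaaB. Deleting waaB takes away the branch galactose, Gal II, and preserves O-antigen. The preliminary mutants cannot settle the question because they have lost O-antigen, and an unmasked protein could sustain infection despite a strict core requirement in the parent.

**Strain acceptance.** We will interpret ΔwaaB only if silver staining shows a ladder resembling the parent's. We will also construct ΔwaaL as a rough control with an unaltered core, and retain ΔwaaG as the truncation.

**Outcomes.** Both plating and adsorption will be measured on all five strains, regardless of sensitivity. Efficiency of plating will be the titre on a mutant divided by that on its reference, namely the parent for smooth derivatives and ΔwaaL for ΔwaaG. Adsorption will equal 1 − (supernatant titre / cell-free control titre). Incubations will provisionally use 0.01 phage per cell for 20 minutes, subject to a parental time course.

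**Decision rules.** We will conclude that Gal II is necessary if ΔwaaB is resistant and complementation recovers infection. Plaques on ΔwaaG will not count against that conclusion. Should ΔwaaB remain susceptible, we will report Gal II as unnecessary and main-chain requirements as undetermined.

Low adsorption with normal plating on ΔwaaG will suggest a helpful but nonessential role for the core on rough cells. Resistance of ΔwaaL will indicate an O-antigen requirement and exclude the truncation from interpretation. Greater susceptibility than the parent will indicate shielding by O-antigen.

**Confirmation.** Phage will be mixed with purified LPS before further adsorption assays. Binding to Gal II predicts inhibition by parental and complemented preparations, with none by the ΔwaaB preparation. Candidate protein receptor genes, including ompC, will be deleted from both smooth and rough strains.

**Limitations.** A change of route after truncation is known from only one phage–host pair and may not occur here. These assays do not directly measure DNA ejection, so any role at that stage will be reported as an inference.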